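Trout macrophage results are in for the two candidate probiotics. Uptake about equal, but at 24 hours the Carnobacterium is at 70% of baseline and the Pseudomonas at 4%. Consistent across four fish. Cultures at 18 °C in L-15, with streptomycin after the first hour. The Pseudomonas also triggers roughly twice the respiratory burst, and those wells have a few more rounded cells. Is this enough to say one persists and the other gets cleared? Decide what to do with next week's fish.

Not yet. Even healthy macrophages pinocytose streptomycin, so leaving it on can make the more sensitive strain look cleared, though how much at 18 °C is uncertain. The Pseudomonas may also be damaging macrophages, which then detach or admit more drug. The stronger burst doesn't distinguish these from real clearance. I'd use next week's fish to separate them:

1. Beforehand, find a streptomycin dose that kills both strains within two hours in L-15 at 18 °C. Carnobacteria are often aminoglycoside resistant, so that 70% could include extracellular survivors.
2. After an effective antibiotic pulse and thorough washing, compare continued antibiotic with none, plating lysates and supernatants at 0, 4, 8 and 24 hours.
3. Count attached cells and measure LDH alongside, including uninfected controls and a tenfold lower Pseudomonas dose.

Falling CFU in both arms with intact monolayers supports clearance, while steady CFU with clean supernatants supports persistence. Distrust a strain difference that appears only with continued streptomycin and follows drug sensitivity. If cells are short, drop the 4 hour point, since regrowth may spoil drug-free wells by 24.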